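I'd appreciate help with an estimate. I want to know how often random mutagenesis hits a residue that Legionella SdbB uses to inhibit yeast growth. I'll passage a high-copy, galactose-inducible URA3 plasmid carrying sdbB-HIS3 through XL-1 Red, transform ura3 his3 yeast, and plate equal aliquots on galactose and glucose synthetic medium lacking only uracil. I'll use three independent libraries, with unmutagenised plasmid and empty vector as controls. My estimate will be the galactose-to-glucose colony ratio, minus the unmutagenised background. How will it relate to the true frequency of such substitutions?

Your ratio will overestimate that frequency, probably severalfold or more, because it counts any plasmid mutation that relieves toxicity.

The main question is whether survivors still make SdbB. Medium lacking only uracil selects for the plasmid but demands nothing of the HIS3 fusion. Nonsense mutations, frameshifts, promoter damage and destabilising substitutions will therefore all give colonies on galactose. XL-1 Red produces frameshifts as well as substitutions, and many more residues support folding than take part directly in activity, so these classes should outnumber the one you want. Subtracting the unmutagenised background won't remove them, since mutagenesis creates them, and all three libraries will share the bias.

Plate on galactose lacking both uracil and histidine, so that growth requires translation through to the C-terminal His3. That removes most truncations and non-expressers, although a little His3 can suffice, so unstable variants may still pass. Sequence a random sample of survivors, retransform, and blot for full-length protein. Then multiply the new colony ratio by the fraction that are confirmed single substitutions with normal protein levels.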